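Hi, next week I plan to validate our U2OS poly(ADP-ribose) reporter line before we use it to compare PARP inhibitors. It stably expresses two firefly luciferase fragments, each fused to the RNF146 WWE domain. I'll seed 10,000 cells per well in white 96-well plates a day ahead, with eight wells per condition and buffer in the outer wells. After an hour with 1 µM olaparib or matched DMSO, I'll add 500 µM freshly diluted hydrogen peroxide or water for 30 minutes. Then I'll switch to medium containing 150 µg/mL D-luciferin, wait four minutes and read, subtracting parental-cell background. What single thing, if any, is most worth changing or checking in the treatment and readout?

Your treatment should produce the biology you want. Fresh peroxide at 500 µM strongly activates PARP1, and an hour with 1 µM olaparib should largely block it. Matched DMSO, eight wells and a buffered perimeter cover solvent effects, scatter and evaporation. Poly(ADP-ribose) turns over quickly, so 30 minutes may miss the peak, but continuing damage should sustain some synthesis. Four minutes without olaparib is also unlikely to reverse inhibition fully.

The harder issue is what else controls the light. Reassembled firefly luciferase needs ATP, and with only luciferin added, your cells must supply it. Strong PARP1 activation consumes NAD⁺ and can lower ATP substantially within your treatment window, while peroxide also inhibits glycolysis directly and may impair the luciferase. Olaparib prevents the PARP-dependent part of that energy loss. Your treatments could therefore change both the amount of reassembled enzyme and the light each enzyme produces, in opposite directions.

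Peroxide wells could then contain abundant polymer yet look dim, while olaparib wells contain little but emit efficiently. That could shrink or even reverse the expected difference, making a working reporter look faulty. Even a response in the expected direction could be distorted enough to bias your later inhibitor curves. Subtracting parental background cannot correct this, because those cells have no luciferase to register the effect.

How far ATP falls in your U2OS cells depends on the medium and cell density, so I can't predict its size, but it is the risk most worth checking. Add U2OS cells expressing intact firefly luciferase to the same plate, with identical treatments and read timing. If their signal holds steady, you can interpret your reporter as planned. If it falls with peroxide or recovers with olaparib, reduce the peroxide exposure until that control stays flat before comparing inhibitors.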